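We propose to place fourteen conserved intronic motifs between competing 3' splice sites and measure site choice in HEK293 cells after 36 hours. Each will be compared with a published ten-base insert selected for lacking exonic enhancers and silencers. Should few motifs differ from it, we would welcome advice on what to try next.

Your zero is itself an intervention, and any activity it shares with the candidates will vanish from their scores. Drug solvents do this in infected mice: by curbing bacteria and inflammation themselves, they shrink the drug's apparent benefit. Your insert could similarly lead you to discard working motifs.

Examine the control next. Exonic screening leaves intronic elements undetected, and in this position those usually suppress the intron-proximal site, so candidates matching your insert may be equally active. Screen it and its junctions against conserved intronic motifs too. Because some inserts shift splicing without a recognised motif, run six to nine unrelated, length-matched controls in triplicate. Exclude and report any that both match a motif and shift as predicted, then compare candidates with the mean of the rest.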